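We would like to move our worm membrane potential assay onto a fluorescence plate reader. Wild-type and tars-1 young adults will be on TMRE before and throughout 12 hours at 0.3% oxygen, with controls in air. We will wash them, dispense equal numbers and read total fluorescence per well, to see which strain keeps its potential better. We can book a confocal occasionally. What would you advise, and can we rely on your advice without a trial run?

You can rely on the need to image these animals, but you need a trial before trusting the well totals.

This exposure makes TMRE stain puncta in wild-type worms, and in muscle nearly all coincide with mitochondrial protein aggregates. They are few in air and much reduced or absent in hypoxic tars-1 animals. That much is established. A plate reader adds their light to everything else, so your strains will differ in what the total contains. Whether the puncta report potential, and how much they affect the estimate, is not known.

Run the trial as follows.

1. Take animals from all four groups in the batches destined for the reader, and mount them immediately. Also image some after your wash, since that handling could change what is stained.
2. Collect ten-slice confocal stacks with a 63× objective and 8× zoom, which is a workable setup for counting.
3. Count puncta per field on maximum projections, blind to group, and record the counts separately from intensity. If they are rare in every group as read, no correction is needed.
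4. If they are common in any group, compare the strains' intensity changes with and without puncta, keeping detection settings identical. This step matters most. If the conclusion holds, report both analyses.
5. If it changes, apply FCCP to hypoxic animals and confirm that ordinary mitochondrial staining collapses. Puncta that persist support trying exclusion. Puncta that vanish may be real signal, and removing them could create apparent depolarization.

Exclusion is therefore not a fix you can adopt untested, and the reader cannot perform it anyway because it does not resolve structures.

Move to plates if the puncta are rare or leave the conclusion unchanged, and the well readings agree with the images. If the conclusion depends on them, stay with the confocal. Exclude them there only if they persist after uncoupling, and otherwise report both results and leave the strain difference unresolved.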